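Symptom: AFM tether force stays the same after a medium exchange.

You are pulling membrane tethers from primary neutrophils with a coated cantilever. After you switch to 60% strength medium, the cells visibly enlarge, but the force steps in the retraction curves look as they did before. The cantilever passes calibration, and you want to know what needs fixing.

Possibly nothing does. Surface folds can apparently supply area without a lasting tension increase, even in initially slack cells. Calculate the fractional area demand as (V/V₀)^(2/3) − 1, where V/V₀ is the swelling ratio. If it is well below the neutrophil's reserve of roughly 100%, expect flat readings. Published findings vary, so verify yours with paired pulls and an isotonic exchange, and confirm that the instrument detects the drop caused by Arp2/3 inhibition. If you need higher tension, try progressively stronger dilutions while monitoring cell integrity. Credit downstream effects to tension only after measuring a change.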